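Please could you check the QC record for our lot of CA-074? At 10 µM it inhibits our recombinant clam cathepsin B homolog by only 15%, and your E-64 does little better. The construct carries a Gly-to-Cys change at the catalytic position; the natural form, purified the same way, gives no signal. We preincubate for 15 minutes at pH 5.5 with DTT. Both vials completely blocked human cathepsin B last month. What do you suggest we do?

I can't access lot records here, so please request the certificate of analysis from technical support using the lot number on the vial. My best bet, though, is that both inhibitors are fine and your enzyme is active but resistant. Restoring the cysteine may not restore the active-site geometry these epoxides need, and CA-074 also depends on a suitable occluding loop.

First, retest both vials against human cathepsin B in the same buffer, and replace them if they fail. Alongside, titrate each from 0.01 to 100 µM against the clam mutant for 15 minutes, with equally preincubated solvent controls. Restored enzymes can digest themselves quickly, so activate briefly and use immediately. Extend to 60 and 180 minutes only if the controls stay active. Inhibition that grows with time and concentration supports slow inactivation.

Even if inhibition stays weak, call activity restored if it rises with processing and enzyme concentration while the identically treated natural form and a mock activation stay at background. Check on a gel that the natural form was processed and survived.

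Your inactive natural form argues against a contaminating protease, but preparations vary, so confirm with a fresh one, ideally alongside a version that keeps the cysteine but lacks the catalytic histidine. If doubt remains, test 1 mM AEBSF, 1 µM pepstatin and 5 mM EDTA separately. Also try 1 mM iodoacetamide after reducing the enzyme and removing the DTT, which should block a thiol-dependent activity.

Avoid using E-64 titration to measure active enzyme, since it requires complete, stoichiometric reaction. The related probe DCG-04 may also fail to label your mutant.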